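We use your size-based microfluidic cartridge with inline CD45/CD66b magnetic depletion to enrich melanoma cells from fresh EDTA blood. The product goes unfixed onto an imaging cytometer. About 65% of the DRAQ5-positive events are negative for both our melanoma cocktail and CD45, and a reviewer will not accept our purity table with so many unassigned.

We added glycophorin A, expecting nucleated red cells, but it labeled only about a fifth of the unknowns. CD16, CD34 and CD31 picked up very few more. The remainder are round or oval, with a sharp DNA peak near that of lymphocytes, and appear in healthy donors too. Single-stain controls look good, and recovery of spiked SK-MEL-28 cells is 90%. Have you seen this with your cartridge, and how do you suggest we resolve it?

The likeliest explanation is bare nuclei, although I have no cartridge-specific records to confirm it. They sort with nucleated cells and can far outnumber erythroblasts. They would have diploid DNA, appear in healthy donors and escape both depletion and surface staining. DRAQ5 labels them as readily as intact cells, and good SK-MEL-28 recovery does not exclude damage to more fragile blood cells.

Add fluorescent concanavalin A, which binds nuclear envelope glycans, and CD41 to your panel. Continuous CD41 marks megakaryocytes, while dots are attached platelets. Also stain fresh product with calcein AM and a membrane-impermeant DNA dye such as SYTOX Blue, channels permitting, then inspect the brightfield images.

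- Bare nuclei will be concanavalin A-positive and negative for melanoma markers, CD45/CD16, glycophorin A and CD41. They will also be calcein-negative and SYTOX-positive, with nearly equal brightfield and nuclear areas. Lamin B staining without permeabilization supports this.
- Dead whole cells will stain similarly but retain a cytoplasmic rim.
- Intact unknowns will be calcein-positive and SYTOX-negative. Try brighter CD45 using a clone that does not compete with the depletion antibody, plus CD3, CD19 and CD38.

Use detergent-released leukocyte nuclei and intact cells to set the gate, since concanavalin A also binds cell surfaces. Staining won't reveal where the nuclei arose, so compare absolute counts in the input, the product and a sample handled identically without the cartridge. If the cartridge adds nuclei, lower the flow within its specified range. Otherwise, shorten the time from draw and soften any lysis or spins. Recheck recovery afterward.

For the reviewer, list melanoma cells, leukocytes, erythroid cells, megakaryocytes, confirmed free nuclei and remaining unknowns separately, with example images. If many unknowns remain, recheck staining and thresholds first. Report purity against both all DNA-positive events and intact cells.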